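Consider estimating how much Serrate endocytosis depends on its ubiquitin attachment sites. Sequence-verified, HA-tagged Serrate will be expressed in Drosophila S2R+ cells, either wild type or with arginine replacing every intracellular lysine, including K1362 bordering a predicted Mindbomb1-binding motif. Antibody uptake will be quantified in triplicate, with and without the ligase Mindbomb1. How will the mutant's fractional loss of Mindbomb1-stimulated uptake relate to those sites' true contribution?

Let's define stimulated uptake as uptake with Mindbomb1 minus uptake without it. Our fractional loss is one minus the ratio of the mutant's increment to the wild type's, each normalised to surface-labelled Serrate.

We could overestimate the sites' contribution if changing K1362 also weakened Mindbomb1 binding. But arginine preserves the charge, and the residue only borders the predicted motif. Moreover, weaker binding matters only to uptake that Mindbomb1 would otherwise drive without Serrate's lysines, since the lysine route is already gone. We would need both a substantial binding defect and a substantial lysine-independent route, and nothing given points to that combination.

We could underestimate it if ubiquitin found substitute attachment sites. However, every intracellular lysine is replaced, the HA epitope contains none, and Serrate's amino terminus is outside the cell. Attachment to serine, threonine or cysteine is possible, but we have no reason to expect efficient compensation.

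So we should expect the fractional loss to approximate the sites' true contribution to Mindbomb1-stimulated uptake in these cells. An 80% loss would mean that roughly 80% of that uptake requires the lysines collectively, without assigning the effect to K1362 or any other single site.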